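Why would a gene delivery vector measure several times its true size after purification? Its particles cluster, probably because they stick through surface sugars once the serum proteins separating them are gone. Light scattering then reports each cluster as one big particle. Any instrument that cannot see inside a group will report individuals that are too large and too few.

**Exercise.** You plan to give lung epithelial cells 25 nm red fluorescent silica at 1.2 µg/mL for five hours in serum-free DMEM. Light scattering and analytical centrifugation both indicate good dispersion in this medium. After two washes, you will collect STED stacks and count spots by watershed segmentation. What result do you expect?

**Solution.** The plan equates one detected object with one unit, although the units meet new surroundings after being sized. If they gather there, many will register as one. A fluorescent spot is the counterpart of the vector cluster, and protein is scarce in both cases, so the first prediction is an undercount that could pass for poor uptake.

Two further facts have to be learned. Unlike the vector clusters, silica agglomerates can escape the sizing tests, because they form on cell membranes. They can also be micrometres across, enough to saturate the photodiodes and leave the watershed no minima to cut along. Expect that you may get no usable count at all.

To obtain one, dilute the particles freshly into DMEM with 10% fetal bovine serum, keeping the same dose. Serum prevents the large agglomerates, probably by adsorbing to the silica. Assess dispersion by imaging exposed cells, looking for separate spots and no large surface masses. Report the result as objects per cell, since even a tidy spot can hide several 25 nm particles.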